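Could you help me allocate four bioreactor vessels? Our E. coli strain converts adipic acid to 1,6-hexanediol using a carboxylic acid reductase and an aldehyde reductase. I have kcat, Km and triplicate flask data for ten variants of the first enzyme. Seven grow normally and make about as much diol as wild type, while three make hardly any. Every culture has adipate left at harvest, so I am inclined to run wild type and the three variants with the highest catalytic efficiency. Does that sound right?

That shortlist could omit your best fermenter strain. At the higher flux of a bioreactor, a fast reductase may release aldehyde faster than it is cleared. The excess injures cells or is oxidized back to acid, wasting ATP and NADPH. Leftover adipate can therefore mean too much activity as well as too little, and a far slower enzyme could win despite ordinary flask results.

Drop only the three failures. For the other seven, calculate v = kcat × S/(Km + S) relative to wild type at several plausible intracellular substrate concentrations, S. Compare kcat/Km too, since S is uncertain. Then run wild type, the best flask producer, the slowest of the seven, and one that fills the widest remaining activity gap. Keep the slowest even if it leaves the most adipate.

Track diol, acid, biomass and, if possible, aldehyde. Better growth and conversion at lower activity would suggest overload, which you can check by lowering reductase expression. Evidence for slow winners is thin, so replicate whichever strain leads and try it in fed-batch before mutating further.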